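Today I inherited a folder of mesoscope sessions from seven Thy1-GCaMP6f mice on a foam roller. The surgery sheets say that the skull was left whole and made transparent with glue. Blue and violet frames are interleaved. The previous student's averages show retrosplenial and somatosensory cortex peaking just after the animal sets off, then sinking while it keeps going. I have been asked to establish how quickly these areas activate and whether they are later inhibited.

Through a transparent skull, even calcium-insensitive GFP can brighten abruptly and then dim when a mouse sets off. Blood absorbs the light, and rapid constriction of overlying vessels might explain the brightening, although that is unconfirmed. So I cannot treat speed as proof of neural origin, or sinking as inhibition.

Can I lean on the violet frames? They see different absorption at different depths, so I would only be assuming that they work.

What I need most is a GFP cohort with comparable expression, the same glue, the same mesoscope and the same roller. I will correct both cohorts identically and overlay their onset averages for each area at matched speeds. Flat GFP, early and late, would justify the correction. Otherwise I will take GCaMP minus GFP as a rough estimate, resample animals and then onsets, and time only responses that clearly stand out.

Swapping bone for glass would mostly clean up the peak but leave the inhibition question confounded. Until the controls exist, I will mark both answers as undetermined.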